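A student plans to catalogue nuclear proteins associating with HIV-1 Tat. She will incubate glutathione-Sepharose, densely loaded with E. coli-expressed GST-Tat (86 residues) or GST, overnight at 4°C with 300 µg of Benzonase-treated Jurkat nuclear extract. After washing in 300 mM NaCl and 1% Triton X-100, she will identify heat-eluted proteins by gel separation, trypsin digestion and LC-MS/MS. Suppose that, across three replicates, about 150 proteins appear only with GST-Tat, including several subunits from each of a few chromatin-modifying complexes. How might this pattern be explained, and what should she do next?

My first thought is that several subunits of one complex probably arrived together. Many chromatin-modifying complexes stay assembled in 300 mM NaCl and Triton, so one contact with Tat could recover a whole set. The 150 proteins could therefore represent far fewer binding events, which suits a protein that recruits transcriptional machinery.

I do wonder about nucleic acid bridging, since Tat binds RNA and can carry some over from E. coli. For that to explain the list, enough RNA or DNA would have to survive to tether most of these proteins. Benzonase treatment of the extract removes the main source, and any enzyme remaining active may trim what comes with the bait. I would expect some residual RNA-binding proteins, but bridging is unlikely to be the main explanation.

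I also have to consider charge. Densely packed Tat presents an arginine-rich surface that GST alone doesn't mimic, and overnight incubation allows weak, multivalent binding. The salt wash should remove much of the weak electrostatic background, although strongly acidic proteins may persist. If this dominated, I would expect mostly abundant acidic and ribonucleoprotein material. Reproducible recovery of a few particular complexes favours some selectivity, though any one complex could still be held through an acidic subunit.

I would read the result as a credible catalogue of Tat-associated proteins in vitro, with intact complexes captured through one or a few subunits and many members bound indirectly. She should group the hits by complex, look for cyclin T1 and CDK9 as positive benchmarks, and confirm representative subunits by reciprocal co-immunoprecipitation from nuclease-treated Jurkat extracts with modest Tat expression. Comparing activation-domain and basic-domain mutants at lower bead loading would show what binding depends on. Purified subunits can then identify direct contacts, and knockdown with an integrated LTR reporter can test which complexes matter for Tat function.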